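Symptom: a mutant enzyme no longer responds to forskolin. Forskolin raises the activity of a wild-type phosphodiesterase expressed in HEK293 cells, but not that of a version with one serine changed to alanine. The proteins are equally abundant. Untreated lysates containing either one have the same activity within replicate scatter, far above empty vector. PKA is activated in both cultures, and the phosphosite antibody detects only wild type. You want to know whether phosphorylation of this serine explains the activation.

The result supports that explanation, and you can keep the alanine mutant.

A lost response is misleading when the substitution has disabled the enzyme, since a dead enzyme responds to nothing. This reportedly happens with alanine at Ser-505 of phospholipase D1, where glutamine preserves resting activity and gives the informative mutant. The evidence is limited to that site, but it is a reason to make both replacements at an untested serine and let resting activity decide.

Your untreated lysates have already settled the matter. Subtract the vector activity from both mutant and wild type, then divide the first difference by the second. At equal expression, your ratio is about one, so the enzyme works normally at rest and there is no need to build a glutamine version. The kinase is also active, and the phosphorylation is gone.

Proceed with the usual comparison. Plot absolute activities for both constructs with and without forskolin, give the fold changes, and test whether the responses differ across independent replicates. Report that the data support activation through phosphorylation of this serine.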